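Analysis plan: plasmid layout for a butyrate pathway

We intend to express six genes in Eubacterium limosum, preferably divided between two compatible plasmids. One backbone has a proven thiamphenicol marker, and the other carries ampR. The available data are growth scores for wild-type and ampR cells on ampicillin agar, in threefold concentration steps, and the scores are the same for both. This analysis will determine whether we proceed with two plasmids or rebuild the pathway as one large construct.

The layout depends on whether ampR is selectable, which ampicillin plates alone cannot settle. In this species, the gene can fail on them yet work on carbenicillin agar and give modest protection in ampicillin broth. Rebuilding will therefore wait.

**Measurements.** We will express ampR strongly on the thiamphenicol backbone and compare it with an unmarked control on split plates. Carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml takes priority. Both drugs will also be titrated in broth, adding 0.5, 1 and 50 µg/ml.

**Analysis.** For each drug and medium, the window runs from the lowest dose fully inhibiting the control to the highest supporting ampR cells. Tied endpoints will prompt finer steps below them. We expect roughly 15–25 µg/ml on carbenicillin agar, which threefold steps or a customary 100 µg/ml could miss. That expectation rests on limited evidence and needs remeasuring here.

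**Decision.** We will retain two plasmids if fresh transformants, initially plated at 20–25 µg/ml carbenicillin, carry the plasmid, no-DNA plates stay clear, and a broth condition supports maintenance. Otherwise, we will try another resistance gene before rebuilding.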